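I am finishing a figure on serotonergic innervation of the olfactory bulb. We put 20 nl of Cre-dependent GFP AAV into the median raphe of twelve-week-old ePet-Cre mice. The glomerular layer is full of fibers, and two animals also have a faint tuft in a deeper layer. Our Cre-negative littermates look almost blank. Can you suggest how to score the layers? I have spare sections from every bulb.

Score each layer by the GFP axon length that also carries a serotonergic marker, paying particular attention to that tuft. Cre-dependent viruses can leak into other neurons, to a degree that varies between mice. Nearly blank littermates are encouraging, but they cannot identify a fiber in those two animals. Even a few percent of stray axons could account for a faint feature.

Triple-label your spare sections for GFP, serotonin and the serotonin transporter (SERT), adjusting the antibodies until the finest serotonin fibers are visible. Take stacks through every labeled layer on a confocal, using a 63×/1.4 objective and a pinhole of one Airy unit. Step through each green fiber and require SERT or serotonin to share its course, disregarding isolated points of overlap.

For each mouse and layer, report the colabeled length and its fraction of all GFP length. Shade only the confirmed fields in your figure.

If the tuft lacks both markers, see whether GFP-negative serotonin axons beside it stained at that depth. If they did not, repeat the staining. If they did, describe the tuft separately as unconfirmed.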